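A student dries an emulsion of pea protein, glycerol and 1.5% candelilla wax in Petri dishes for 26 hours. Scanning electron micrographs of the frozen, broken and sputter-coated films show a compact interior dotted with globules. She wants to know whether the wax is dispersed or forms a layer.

Slow drying lets wax migrate. Coated fractures mainly reveal relief, so any resulting layers may look continuous with the protein. Dispersed and partly layered films can thus give the same picture, and separating them requires labeling the wax itself.

Accordingly, add Sudan III to the wax, recast, and examine cross-sections by light microscopy at about 200× beside a wax-free control. Check both faces for deposits by electron microscopy, since even the underside can accumulate wax. Dyed bands alongside globules indicate partial stratification. Conclude "dispersed" only when dye extends throughout and both faces agree.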